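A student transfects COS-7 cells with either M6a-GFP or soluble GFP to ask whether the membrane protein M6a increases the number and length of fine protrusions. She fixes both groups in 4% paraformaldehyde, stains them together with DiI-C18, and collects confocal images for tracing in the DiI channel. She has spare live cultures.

**What should she trace?** She should trace M6a-GFP itself, replacing soluble GFP with a GFP-tagged surface membrane protein that induces no tubules. Alternatively, she can pair red-tagged constructs with NBD-C6-sphingomyelin, which reaches tips better than DiI.

**Why is identical staining insufficient?** DiI can fill induced tubules poorly, lowering counts and lengths mainly in M6a cells. The evidence is qualitative, so she should check any dye against the tag.

**Can she use fixed cells?** Fixation can remove or shorten protrusions. She should compare tag-channel counts and lengths live and fixed in both groups, and measure live if either falls.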